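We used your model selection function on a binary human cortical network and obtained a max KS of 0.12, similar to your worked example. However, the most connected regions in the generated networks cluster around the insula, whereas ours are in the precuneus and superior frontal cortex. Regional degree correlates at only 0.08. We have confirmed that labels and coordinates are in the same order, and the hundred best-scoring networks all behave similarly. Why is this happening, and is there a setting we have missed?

Most likely the model is getting short connections roughly right and misplacing the longer ones, and I doubt you've missed a setting. Max KS compares the distributions of degree, clustering, betweenness and edge length, without asking which region has which value. It responds mainly to short edges, through clustering, whereas hub location depends more on longer ones. A network can therefore score 0.12 with all its hubs misplaced. The distance penalty favours regions with many others nearby, and the insula is fairly central in Euclidean space. A matching or neighbours rule can then amplify that early advantage.

First calculate the fraction of empirical edges recovered below 30 mm, from 30 to 90 mm and above 90 mm. I'd expect a steep drop after the first band. Next, correlate each region's mean distance to all others with its degree, averaged over your hundred networks. A strong negative correlation that is much weaker for empirical degree points to geometry. If you used a seed network, also rerun without it, since its edges can anchor the hubs. Then calculate the regional degree correlation across the entire sweep. If some settings do well, you can rank by that correlation among fits with acceptable KS, say below 0.2. More likely none will, and the wiring rule needs more information about which distant pairs connect.

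You could add a regional similarity term based on microstructure or gene expression, with its own exponent and zero included in the range. This alone is unlikely to fix the hubs, so first check that it separates connected from unconnected pairs at similar long distances. Replacing Euclidean distance with a white matter path length is also worth trying, as it removes shortcuts across the Sylvian fissure, but you need lengths for unconnected pairs too. Expect modest gains at best, judge them by long-edge recovery and degree correlation, and compare them with spatially matched surrogate maps on held-out participants. Tractography has its own biases, so check whether your empirical degree tracks parcel size, and add a size term if it does.

If you simply need null networks with the right hubs, use rewiring that preserves each region's degree and approximately preserves edge lengths, though this builds the hubs in and cannot explain them. If your claim concerns only overall topology, the present fit is usable, and I'd report the 0.08 alongside it.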